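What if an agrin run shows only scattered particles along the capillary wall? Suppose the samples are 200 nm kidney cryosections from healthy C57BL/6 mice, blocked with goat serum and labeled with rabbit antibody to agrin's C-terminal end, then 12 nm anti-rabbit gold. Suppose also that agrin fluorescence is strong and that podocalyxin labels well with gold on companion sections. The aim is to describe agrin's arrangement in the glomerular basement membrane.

Do not report low agrin. This primary and a 12 nm gold secondary give very sparse labeling in mouse glomerular basement membrane, where fluorescence easily detects the protein. Podocalyxin sits on the cell surface, and success there does not guarantee labeling of matrix. Poor gold penetration and a weaker conjugate are both possible explanations, and the remedy does not require choosing between them.

Repeat on fresh sections with a bridging antibody.

1. Replace the goat serum, which would bind the new conjugate, with 2% IgG-free bovine serum albumin in phosphate-buffered saline. Block overnight at 4°C.
2. Incubate with primary overnight at 4°C, then wash three times for 20 minutes each.
3. Add unconjugated goat anti-rabbit IgG, which is the essential change. Begin with two to three hours at room temperature, at your fluorescent secondary's concentration, and titrate from there. Wash again.
4. Add 12 nm anti-goat gold, diluted 1:15 in blocking buffer, for two hours.
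5. Wash three times for 10 minutes each, fix in 2% glutaraldehyde and process for deep-etch electron microscopy.

Agrin appears as two layers with this procedure. Base your description on these sections.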